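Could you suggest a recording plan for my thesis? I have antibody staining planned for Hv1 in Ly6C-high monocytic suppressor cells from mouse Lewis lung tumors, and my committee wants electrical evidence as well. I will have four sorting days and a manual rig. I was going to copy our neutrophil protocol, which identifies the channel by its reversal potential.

Build your case on pH-dependent gating plus ClGBI block, measured with ramps. Your cells will often give less than 100 pA, so a protocol that depends on reversal may fail even when Hv1 is present.

Use the first few cells to try brief and 500 ms prepulses, with and without inhibitor. Should distinct, blockable tails reverse in step with bath pH, include them.

For the main recordings, set the pipette to pH 6.2 and the bath to 7.4 in sodium- and potassium-free NMDG solutions. Every 10–15 seconds, drive the voltage from −60 to +150 mV over two seconds. Take the line through each sweep's −60 to −30 mV portion as its leak, subtract it everywhere, and average two or three values near +145 mV.

Go down through pH 6.4, 6.2 and 5.7 and back, watching the current fade and return. Save 200 µM ClGBI for last, when about three quarters should disappear. Present both results to your committee, explaining that without reversals you have not measured selectivity.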